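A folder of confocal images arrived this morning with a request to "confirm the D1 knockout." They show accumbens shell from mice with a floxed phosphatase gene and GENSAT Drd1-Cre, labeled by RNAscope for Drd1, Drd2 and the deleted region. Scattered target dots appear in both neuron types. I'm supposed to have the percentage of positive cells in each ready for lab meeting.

Those percentages won't settle it alone. Dots in some D2 cells don't prove sparing, since most shell D2 neurons can lose the transcript with this driver. Dots in D1 cells don't prove failed deletion, since roughly 20% of cells can score positive even in a germline null. I'll request a fresh run including Cre-negative littermates and nulls, then compute (conditional − null) / (Cre-negative − null) from each type's percentages. D1 near zero and D2 near one would confirm selectivity. Little is known about how widely D2 loss occurs, so ours needs measuring.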